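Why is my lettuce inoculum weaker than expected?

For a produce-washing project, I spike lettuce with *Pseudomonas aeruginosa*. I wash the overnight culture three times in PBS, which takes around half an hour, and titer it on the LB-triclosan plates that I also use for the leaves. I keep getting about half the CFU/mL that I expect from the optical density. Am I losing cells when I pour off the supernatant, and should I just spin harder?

Your cells may all be there and alive. PBS exposure of that length can make this normally resistant species plate poorly on LB-triclosan. Spread one washed suspension on both plain LB and your agar, since a gap between them cannot come from centrifugation. The evidence for this effect is limited, so that check is worthwhile.

Then either do every wash and dilution in cool LB broth, or count on triclosan-free Vogel–Bonner minimal agar after confirming that it suppresses lettuce flora. Don't simply double your titer, because recovery changes with strain and seemingly with plating density.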